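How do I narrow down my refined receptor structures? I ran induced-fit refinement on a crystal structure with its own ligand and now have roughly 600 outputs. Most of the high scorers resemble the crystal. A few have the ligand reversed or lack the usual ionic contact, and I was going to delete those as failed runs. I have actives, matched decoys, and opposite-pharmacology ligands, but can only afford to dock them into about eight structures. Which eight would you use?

Your reversed poses scored well despite making different arrangements in the site, so keep them in the running. You will screen against an empty pocket, and the pose that shaped it is an unreliable guide to how it ranks other molecules. A reversed or contact-missing complex can be the best screener, while eight near-native ones could all share a bias and trail the crystal.

Give one slot to the unrefined crystal, and fill the rest by interaction diversity.

Start by ranking all outputs on an equal-weight sum of normalized docking and protein-quality scores. Take around 25, with no RMSD or contact requirement. Turn these and the crystal into interaction fingerprints that mark, residue by residue, hydrophobic, aromatic, ionic, and strong and weak hydrogen-bond interactions. Use separate bits for positive and negative charges and for donors and acceptors.

Build a hierarchical tree using Jaccard distance, 1 − (interactions in common / interactions found in either). Begin cutting at 0.6 and adjust until the clusters fit your slots. **Use the best scorer from every cluster, including singletons.** Spend leftover slots on other members of small clusters.

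Reserve some actives, then dock your three sets into each structure, retaining the best of three runs. Score actives against decoys and, separately, against the opposite-pharmacology set. Use 100 × (A − 1/3)/(2/3), with A the area under the curve of true-positive rate versus square-rooted false-positive rate. This rewards early hits and puts random ranking at zero.

Also calculate each chemotype's enrichment in the top 1%, 5%, and 10% as its recovered fraction over the selected fraction of the library. One large family can account for an entire gain. Pick what covers your desired chemistry, crystal included, and retest with the reserved actives.

Don't skip that retest, because the evidence comes from a few class A GPCRs and one program, without independent validation. Some odd poses barely beat random, and fingerprints alone cannot tell you which.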